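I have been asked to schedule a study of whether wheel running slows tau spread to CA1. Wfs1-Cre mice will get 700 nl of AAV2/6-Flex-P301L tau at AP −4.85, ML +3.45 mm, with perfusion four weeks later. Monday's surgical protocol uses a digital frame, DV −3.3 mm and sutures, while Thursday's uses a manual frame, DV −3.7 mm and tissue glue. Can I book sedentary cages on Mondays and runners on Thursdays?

These protocols are interchangeable only if one marker selects the same population in two places. I can't assume that, because a label's reputation comes from wherever somebody happened to check it. A Legionella culture test can be truthful at a water tank and yet respond to other bacteria at an outlet in the same system.

My two sampling points are 0.4 mm apart. Wfs1 neurons at the lower one may include stellate cells feeding the dentate gyrus, although that explanation is unsettled. Thursday's mice would tend to have less CA1 tau whatever they did afterwards, and I would credit running with protection.

Wfs1-Cre won't hold spread to CA1 by itself: −3.3 gives CA1-selective spread, and −3.7 gives dentate spread with weaker CA1 labeling. Before booking the cohort, I'll allow time for a reporter pilot at both depths to see where the axons end in our mice. Then I'll set both protocols to the dorsal site and randomise runners and controls across days. I'll count both subfields, have each injection's center and ventral extent classified blind to those counts, and keep ventral placements out of the dorsal comparison.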